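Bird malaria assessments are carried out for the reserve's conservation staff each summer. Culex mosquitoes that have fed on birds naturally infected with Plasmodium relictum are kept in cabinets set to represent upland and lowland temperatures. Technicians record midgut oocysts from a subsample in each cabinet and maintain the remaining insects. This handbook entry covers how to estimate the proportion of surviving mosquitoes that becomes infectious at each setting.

1. Treat oocyst prevalence as establishment only, because infections can fail later. In laboratory Anopheles gambiae, Plasmodium falciparum almost always progresses to the glands at moderate temperatures, but progression slumps beyond 28 °C, to approximately one infection in seven at a constant 30 °C.
2. Measure progression yourself, since that figure is tentative and concerns other species.
3. Dissect 10–60 mosquitoes daily until gland prevalence stabilizes, to exclude mere delay.
4. Report each cabinet's plateau as its infectious fraction, and divide by oocyst prevalence to isolate conversion from earlier losses.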